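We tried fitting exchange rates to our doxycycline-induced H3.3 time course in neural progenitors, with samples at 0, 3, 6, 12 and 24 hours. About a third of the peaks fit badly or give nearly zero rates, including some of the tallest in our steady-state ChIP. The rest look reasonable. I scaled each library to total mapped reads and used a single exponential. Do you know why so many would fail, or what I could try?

My best bet is the scaling. Total tagged H3.3 rises after induction, so equalizing library sizes makes early-saturating peaks look flat or falling. Your tallest peaks could therefore be among the fastest.

Plot the failures. If they jump by 3 hours and then decline, rescale using spike-ins if you have them. Otherwise, ChIP-qPCR as percent input at several loci can provide approximate scaling, or you can report relative rankings.

If they start late or keep rising, induction lag or slow exchange is likelier. Measure tagged protein by western and model that supply, with a bounded plateau. High signal at time zero suggests leaky expression or ChIP background, which a no-tag control distinguishes.

For a repeat, add spike-in chromatin, 1 and 2 hour samples, and a doubling time measurement, since replication also contributes.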